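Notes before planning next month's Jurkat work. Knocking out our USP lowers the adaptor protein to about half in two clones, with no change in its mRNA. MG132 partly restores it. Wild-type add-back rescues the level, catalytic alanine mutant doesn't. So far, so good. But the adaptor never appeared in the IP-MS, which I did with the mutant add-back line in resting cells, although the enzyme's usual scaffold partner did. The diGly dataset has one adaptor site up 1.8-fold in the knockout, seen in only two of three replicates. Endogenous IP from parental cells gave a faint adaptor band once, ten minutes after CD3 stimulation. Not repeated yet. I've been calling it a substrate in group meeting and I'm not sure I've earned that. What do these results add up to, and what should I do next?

I've earned "candidate substrate". The USP supports the adaptor's level, probably by limiting proteasomal degradation, but it could be acting indirectly. The diGly site and the single IP band are only leads.

The negative IP-MS counts for little, since I used the mutant in resting cells and my only hint of binding came with wild-type enzyme after stimulation. Alanine mutants can lose substrates that wild type pulls down, probably because free ubiquitin plugs the active site, which needn't affect scaffold binding. To separate bait from stimulation, I'll IP both add-backs with and without CD3, each against the knockout, and blot for the adaptor and ubiquitin. Strong mutant-only ubiquitin bands at 8 to 17 kDa would suggest plugging. Binding to wild type alone would still fit a substrate.

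My priority is to show ubiquitylation of the adaptor itself. I'll compare parental, knockout and both add-back lines, resting and ten minutes after CD3 stimulation, following two hours of 10 µM MG132. I'll use TUBE pulldowns with 20 mM NEM in the lysis buffer, blot for the adaptor and confirm by denaturing IP. I expect a stronger smear relative to input in the knockout, reversed only by wild type.

Alongside, I'll repeat the endogenous IP three times at 0, 2, 5, 10 and 30 minutes, using about 20 million cells per point, phosphatase inhibitors and a knockout control. If it stays faint, I'll try DSP crosslinking. An eight-hour cycloheximide chase will test turnover.

If ubiquitylation, half-life and binding agree, I'll call it a substrate. "Direct" can wait until purified USP strips ubiquitin from the isolated adaptor, with the scaffold added if necessary.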